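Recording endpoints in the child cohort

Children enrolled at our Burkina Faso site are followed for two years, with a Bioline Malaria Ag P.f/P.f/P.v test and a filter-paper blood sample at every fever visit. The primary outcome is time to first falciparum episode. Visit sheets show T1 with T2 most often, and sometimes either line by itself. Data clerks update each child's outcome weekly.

The visits with T2 by itself need attention, because this "falciparum" pLDH pattern also appears typical of P. malariae and P. ovale.

1. Enter these episodes as malaria of unresolved species. Even a tentative falciparum endpoint could end a child's time at risk too early.
2. Confirm that treatment covering falciparum was given promptly, as that species is not excluded.
3. Assign the endpoint only if four-species PCR finds falciparum, since the cassette cannot decide.
4. Review bands against PCR species quarterly, because not every laboratory finds this cross-reaction.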